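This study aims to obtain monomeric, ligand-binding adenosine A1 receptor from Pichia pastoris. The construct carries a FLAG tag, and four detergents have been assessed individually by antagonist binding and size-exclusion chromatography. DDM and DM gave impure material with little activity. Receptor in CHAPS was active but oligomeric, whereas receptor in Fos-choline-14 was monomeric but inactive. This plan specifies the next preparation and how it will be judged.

Because no single detergent suffices, we will pair Fos-choline-14 with a small amount of CHAPS. The governing rule is that Fos-choline-14 will at least equal CHAPS by weight throughout purification. Favoring the milder detergent seems safer, but a four- to fivefold CHAPS excess produces oligomers or aggregates. CHAPS need not reach its critical micelle concentration, roughly 0.5%, because Fos-choline-14 forms the micelles.

1. All purification buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM antagonist and cholesteryl hemisuccinate (CHS) at one tenth of the detergent weight.
2. Membranes at 2 mg/mL protein will be extracted for five minutes at room temperature with **0.25% Fos-choline-14 and 0.1% CHAPS** (w/v), plus 1 mM PMSF, then cleared at 100,000 × g for 45 minutes.
3. Anti-FLAG and size-exclusion chromatography will both use **0.1% of each detergent**. Monomer fractions will be sized by negative-stain electron microscopy, since uniform appearance and binding do not exclude oligomers.
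4. Saturation binding will be measured after dilution into 0.1% CHAPS with 0.01% CHS, with gamma globulin and PEG precipitation before filtration.
5. The apparent active fraction will be reported as Bmax (pmol/mg) × mass (kDa) / 1,000,000. It may be only about a tenth.
6. If optimization is required, we will fix Fos-choline-14, titrate CHAPS and adopt the lowest level that retains binding in the monomer peak.
7. Affinities will be compared with those in mammalian membranes, because yeast membrane values are often ten- to a hundredfold weaker. G protein activation will be tested after nanodisc reconstitution, against empty discs.

These starting conditions rest on one receptor, melatonin MT1, and few mixtures. Whether the ratio or the absolute CHAPS concentration matters more is unresolved, so both size and binding will be recorded for every condition.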